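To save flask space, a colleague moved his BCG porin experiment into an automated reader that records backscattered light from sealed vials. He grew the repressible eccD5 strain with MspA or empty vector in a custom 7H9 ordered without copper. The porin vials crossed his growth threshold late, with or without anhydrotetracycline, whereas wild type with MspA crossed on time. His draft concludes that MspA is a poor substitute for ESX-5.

That conclusion is premature because the vials still contain zinc. At roughly 3.5 µM, the usual 7H9 level, zinc alone can delay a porin-expressing knockdown, even unrepressed, while sparing wild type with the porin. The reader would register this as weak rescue. He should rerun with neither zinc nor copper added, keeping iron if needed, and confirm that unrepressed porin and vector vials now rise together before judging rescue. Separate zinc, copper and iron additions will show whether this pattern, known from just one M. tuberculosis strain, holds in BCG.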